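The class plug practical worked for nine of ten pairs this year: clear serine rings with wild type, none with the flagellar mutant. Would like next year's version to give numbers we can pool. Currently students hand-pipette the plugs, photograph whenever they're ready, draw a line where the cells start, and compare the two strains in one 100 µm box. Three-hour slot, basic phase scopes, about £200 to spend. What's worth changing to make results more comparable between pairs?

Fix the timing and plug shape first, since both set the gradient.

- Photograph at 10 and 20 minutes after adding cells, staggering the strains.
- Cast agarose between spacers and cut plugs with 2 mm biopsy punches. Use the same spacers for the chambers.
- Measure from the gel edge, because the cells may start farther out. Non-swimmers can leave an empty band, probably a stagnant layer that only swimmers cross quickly.
- Hand out one batch of each strain at the same density, and add a wild-type buffer plug.
- Count four 100 µm boxes around each plug at a set distance and focal height, chosen in a trial run. Check for the empty band then.

Pool each pair's wild-type serine-to-buffer ratio. Keep the mutant as a visual negative control, since dividing by a nearly empty box would inflate attraction. Punches, spacers and a shared stage micrometer to calibrate the scopes should fit within £200.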